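Neural tracers are supposed to reveal where one brain region sends its fibres. A tidy injection into the mouse cerebellar nuclei can nevertheless label a neighbouring cluster, probably by seeping along a nerve tract. That cluster's destinations then appear as cerebellar connections.

PET tracking is supposed to reveal where injected cells go. When those cells die, their radioactive metal tag escapes and accumulates in bone, exaggerating their presence there. Each method faithfully finds its label, even after the label has ceased to mean what was intended.

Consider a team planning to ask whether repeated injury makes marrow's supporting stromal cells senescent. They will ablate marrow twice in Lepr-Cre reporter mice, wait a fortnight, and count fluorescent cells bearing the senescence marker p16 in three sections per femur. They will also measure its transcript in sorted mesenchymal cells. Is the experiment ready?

The fluorescence, like the tracer and the metal, can turn up outside the intended population. It is switched on permanently, and repeated injury pushes stromal cells to become fat cells, which go on glowing. In this model, most of the lineage's p16 lies in those fat cells. The team could mistake a change of fate for stromal senescence, and the transcript test could falsely reassure them, since it samples a mixed population stripped of most mature fat cells.

Loose metal can be flushed out with a drug, but an inherited label calls for identifying its owner. The team should add antibodies against perilipin, for fat cells, and LepR, for present-day stroma, then assign positive nuclei in three-dimensional images. They should count each type separately per mouse, and require a higher positive fraction within perilipin-negative stroma than in controls.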